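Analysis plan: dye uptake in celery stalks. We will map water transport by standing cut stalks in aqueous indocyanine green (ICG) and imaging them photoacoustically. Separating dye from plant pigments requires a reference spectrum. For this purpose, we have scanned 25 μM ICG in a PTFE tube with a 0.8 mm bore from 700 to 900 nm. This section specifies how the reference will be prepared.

The tube spectrum will not be accepted without controls. Aqueous ICG adsorbs to PTFE and apparently aggregates there, producing a ring, a peak roughly 20 nm redder than in a cuvette, and more nearly equal bands. Pulse-energy correction cannot undo this.

1. We will match copper sulfate and nickel sulfate to the dye's peak absorbance and record all three cuvette spectra.
2. We will scan these solutions and water together in identical, comparably illuminated tubes.
3. We will inspect cross-sections first. A dye ring beside filled sulfate discs will indicate adsorption, whereas rings in all absorbers will implicate bandwidth or reconstruction.
4. We will average each whole tube, wall included, and subtract background to obtain S(λ). Using copper's absorbance A, we will calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ).
5. If calibrated nickel matches its cuvette spectrum but ICG does not, we will reject the reference and test another tube material, requiring a filled disc and cuvette agreement.

Evidence for the shift's size is narrow, so no fixed wavelength correction will be applied.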